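See small flashes in a mouse's neurons, and you might hastily call the animal impaired. But a newer, faster calcium indicator can give much lower peaks than its predecessor in healthy mice, partly because brief peaks slip between frames, and probably also because less signal accumulates.

Food analysts face something similar. Their antibody test can recover most of the egg in a heavily dosed biscuit but, for unknown reasons, much less of a trace. Correct a trace with the concentrated reference and you understate it.

The mechanisms needn't match. Each time, an inherited number pulls expectations toward its original setting.

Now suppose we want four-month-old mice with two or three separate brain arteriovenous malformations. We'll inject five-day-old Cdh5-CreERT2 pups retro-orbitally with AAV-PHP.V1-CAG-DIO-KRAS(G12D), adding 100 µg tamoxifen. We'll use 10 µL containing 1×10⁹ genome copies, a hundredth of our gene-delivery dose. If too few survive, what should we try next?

Our sense of "low" was formed on another job, and such judgements stay too near their source. Gene delivery is our old indicator, our concentrated reference. It aims to reach cells everywhere, whereas a few lesions probably need just a few initiating events. So we overshoot, and might blame the model for the deaths.

How far we overshoot has to be measured. Expect nearly 60 lesions per brain at our dose. Halving it won't do: try 3×10⁷ copies, which gives about two and lets mice reach adulthood. Those counts rest on few animals, so pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸, follow survival to four months, and let the lesion count choose your dose.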